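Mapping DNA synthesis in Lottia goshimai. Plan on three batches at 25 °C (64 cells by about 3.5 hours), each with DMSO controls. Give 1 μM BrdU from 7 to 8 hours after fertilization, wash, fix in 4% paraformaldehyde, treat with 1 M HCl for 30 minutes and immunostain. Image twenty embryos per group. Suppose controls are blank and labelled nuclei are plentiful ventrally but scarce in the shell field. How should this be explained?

Far fewer shell field cells than ventral cells were replicating their DNA between 7 and 8 hours after fertilization. BrdU marks cells that are in S phase during the pulse, and the blank controls show that the signal depends on BrdU. Poor reagent access is an unlikely explanation, because the shell field is surface ectoderm in a tiny embryo, and the ventral labelling shows that uptake, acid treatment and staining worked in the same specimens. These embryos divide rapidly, so an hour should label many cells in an actively cycling tissue. The pattern fits shell field cells slowing or pausing their cycles as they differentiate, while the ventral tissue continues to proliferate.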